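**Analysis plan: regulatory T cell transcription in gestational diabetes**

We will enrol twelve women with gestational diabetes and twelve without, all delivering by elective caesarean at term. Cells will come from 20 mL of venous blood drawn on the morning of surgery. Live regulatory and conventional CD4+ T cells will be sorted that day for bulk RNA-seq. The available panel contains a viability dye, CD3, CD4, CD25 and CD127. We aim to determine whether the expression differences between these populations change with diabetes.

A surface gate can stand in for FOXP3 only where its markers track the lineage in the material being sorted. In term decidua, most CD4+ cells have an effector phenotype and some Tregs express CD127. That is the reason for sorting decidual Tregs as CD25-high CD26-low, against a broad CD25-low/intermediate fraction that retains PD-1-high cells as probable conventional effectors. Our participants are at term, but every sample is venous blood, where low CD127 identifies CD25-high Tregs well. We will therefore use standard gating with the existing panel.

1. We will isolate mononuclear cells by density centrifugation, stain them and select live, single CD3+ CD4+ events.
2. Tregs will be collected as CD25-high CD127-low, and conventional cells as CD25-low CD127-positive, with space between the gates.
3. Experience with surface gates, particularly the decidual alternative, is mixed across laboratories, so operators should verify performance here. For several donors in each group, they will fix a surface-stained aliquot and add antibodies to FOXP3 and Helios.
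4. Purity will be calculated as FOXP3+ Helios+ events within the Treg gate divided by total events within it. Recovery will use the same numerator, divided by all FOXP3+ Helios+ CD4+ events. Both will inform the final boundaries, because a very clean gate can still omit many Tregs.
5. The same gating rules will apply to both groups. A portion of each sorted fraction will be restained for FOXP3 and Helios, and the remainder lysed for RNA.
6. We will test for an interaction between cell type and diabetes status, accounting for the pairing of fractions within donors. Purity will be reported by group, so that unequal contamination is not mistaken for an effect of diabetes.

No CD26 antibody or change of gating is required for these samples.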